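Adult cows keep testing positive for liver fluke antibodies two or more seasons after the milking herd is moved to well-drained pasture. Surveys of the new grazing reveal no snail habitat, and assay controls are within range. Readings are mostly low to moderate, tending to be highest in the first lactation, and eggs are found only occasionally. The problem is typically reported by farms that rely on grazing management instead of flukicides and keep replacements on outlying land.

The likeliest source is the outlying land, with replacements bringing infection into the herd. Untreated fluke and their antibodies can persist for years, which fits readings that peak in first lactation.

1. Test 10 to 15 heifers for serum antibody and coproantigen before they join the milkers. Positives implicate the rearing ground, so survey it and fence off or avoid wet areas.
2. Treat infected heifers after housing with veterinary advice, observing restrictions before first calving. Without treatment, expect a slow decline.
3. If heifers are negative, check dry cow grazing and purchased animals, and follow negative cows through a season. Conversions suggest overlooked habitat.

Antibody positive cows with repeatedly negative faecal tests probably have residual antibody or very light burdens. Judge progress by each new heifer intake, because bulk milk will lag.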